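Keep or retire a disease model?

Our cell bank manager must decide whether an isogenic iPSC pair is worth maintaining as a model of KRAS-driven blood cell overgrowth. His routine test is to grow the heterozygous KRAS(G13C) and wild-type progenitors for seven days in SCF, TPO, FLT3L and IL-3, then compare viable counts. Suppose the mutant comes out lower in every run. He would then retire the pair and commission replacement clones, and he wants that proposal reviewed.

Those counts would not justify replacing the lines. When IL-3 is present, heterozygous KRAS(G13C) iPSC-derived progenitors give a smaller yield than isogenic wild type. Their advantage appears in SCF plus FLT3L, where more of them cycle and fewer die. His test omits that condition, so he could discard a useful model and then reject its replacements for the same reason.

He should split each genotype's day-14 Lin−CD34+CD43+ cells between SCF/FLT3L at 50 ng/ml each, the same medium with 10 ng/ml IL-3, and his usual cocktail. Seven days after seeding 4,000 cells per well, he should take bead-based viable counts and measure EdU incorporation, sub-G0/G1 fraction and Annexin V/7-AAD staining. Outcomes differ from lab to lab, so he needs to check this pair in at least three independent differentiations and record each medium's result separately.

I recommend holding the order for new clones. The expected result is a mutant lead without IL-3 and a deficit with it. On seeing that, he should keep the pair and list SCF/FLT3L as the medium for studying its growth advantage.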